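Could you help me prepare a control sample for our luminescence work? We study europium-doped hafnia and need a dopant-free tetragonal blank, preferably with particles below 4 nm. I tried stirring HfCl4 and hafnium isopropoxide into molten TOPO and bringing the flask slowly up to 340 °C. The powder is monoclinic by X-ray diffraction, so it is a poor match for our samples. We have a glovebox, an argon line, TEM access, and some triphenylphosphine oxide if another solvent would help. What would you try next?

The change that matters most is to add your precursors only after the TOPO is fully hot. Slow heating gives monoclinic rods, probably because nucleation begins at intermediate temperatures that favor lengthwise growth. Addition at 340–390 °C gives tetragonal dots. Use 390 °C for your size target, since it keeps the phase and yields slightly smaller particles.

1. Weigh out 0.64 g of HfCl4 and 0.95 g of hafnium isopropoxide isopropanol adduct (2 mmol each) in the glovebox. Mix them dry and seal them in a glass transfer vessel that fits your flask.
2. Put 10 g of degassed TOPO in a 100 mL three-neck flask and take it to 390 °C under argon. Leave the triphenylphosphine oxide on the shelf, because it gives monoclinic prisms even with hot addition.
3. Set up a shield and vent the flask into the hood, as flammable and corrosive vapors may be released rapidly. Stir vigorously and pour in the powder as a single portion against outflowing argon.
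4. Maintain the temperature for two hours initially. That time is borrowed from the ramped synthesis, so take aliquots to refine it.
5. Let the mixture cool to about 80 °C, then wash the product with acetone.
6. Identify the phase by X-ray or wide-area electron diffraction. At this size, it will be hard to rule out cubic hafnia.
7. Size a few hundred particles by TEM at low dose, because high-resolution imaging can itself convert them to monoclinic. Look for a length-to-width ratio around 1.3. A value of 2 or above points to monoclinic growth, in which case you should check how hot the liquid was during addition. Dots slightly above the predicted 3.6 nm stability limit can still be tetragonal.

If you strip the ligands or anneal the blank before taking spectra, repeat the diffraction, since the phase is not known to survive those treatments.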